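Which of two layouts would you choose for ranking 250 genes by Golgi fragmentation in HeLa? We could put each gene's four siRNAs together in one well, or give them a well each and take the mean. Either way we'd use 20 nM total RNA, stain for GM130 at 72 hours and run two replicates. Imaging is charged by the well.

Most people would fear that four siRNAs together overload the silencing machinery, but your total dose is identical either way. What really differs is whether you combine reagents before or after paying to measure them. Each has a repeatable error of its own, and keeping them apart is useful mainly if you'll inspect them individually. Mixing probably thins out those errors while preserving the common effect.

Since you'd keep only the mean, singles could cost you 2,000 wells for a ranking no more reproducible than pools give in 500.

I'd therefore take the pools, in equal proportions, and average the two plate-normalized scores. The literature is divided and Golgi shape may behave differently, so first duplicate a subset in each layout. Switch only if singles agree clearly better with averaged siRNAs from another vendor. An off-target hit can appear in both replicates of a pool, so spend the money saved on different sequences for your highest-ranked genes.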